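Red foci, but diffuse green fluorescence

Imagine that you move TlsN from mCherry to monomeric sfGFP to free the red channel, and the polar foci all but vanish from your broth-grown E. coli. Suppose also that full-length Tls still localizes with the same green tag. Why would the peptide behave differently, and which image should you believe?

This difference is real, because TlsN localization depends on its fusion partner. The likely reason is that mCherry dimerizes weakly, although that is unproven and it might simply yield more intact fusion.

Judge sufficiency by the monomeric sfGFP, which carries arginine 206. Image it alongside the dimerizing R206A and N149Y variants, using an identical linker, plasmid and induction. Either substitution brings the foci back. Once a blot confirms comparable amounts of intact protein, record TlsN as sufficient when dimerized, and drop any claim based on the red foci alone.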